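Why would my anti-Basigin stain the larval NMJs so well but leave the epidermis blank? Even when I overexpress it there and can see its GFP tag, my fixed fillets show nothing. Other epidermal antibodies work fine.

Most likely because you fix before adding the primary. Epidermal Basigin can be undetectable in fixed fillets while neurons and NMJs stain well, so bright NMJs cannot validate a blank epidermis. Your GFP shows that the protein is made. Fixation may hide this epitope while other epidermal antigens stain normally, though the cause is uncertain.

These are the possibilities I would test, in order:

1. Fixation is hiding the epitope. Incubate live fillets with primary in detergent-free saline, such as HL3, for 15 minutes at room temperature, starting at 1:100 for rat anti-Basigin. Rinse three times for 3 minutes in PBS and immediately fix in 4% paraformaldehyde for 18 minutes. Then wash, permeabilize, block and add counterstains and secondaries. Other Basigin antibodies may behave differently, and live labeling needs an extracellular epitope. Alternatively, try a 5 to 10 minute formaldehyde fix or 5 minutes in cold methanol.

2. Detergent is removing the antigen or disrupting the epitope. With the rat antibody, use Tween-20 (try 0.3%) instead of Triton X-100 after fixation, including after live labeling. Changing detergent alone is unlikely to restore epidermal signal. Compare the GFP before and after permeabilization, since its loss suggests extraction. With other antibodies, also try omitting detergent for an extracellular epitope, or 0.1% saponin for an intracellular one.

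3. The antibody does not recognize the epidermal form. Check that your construct contains the immunogen region and that the tag does not interrupt it. Then blot lysate from overexpressing larvae with anti-Basigin and anti-GFP, with and without PNGase F. Recognition of the fusion only after deglycosylation points to masking by glycans.

For the next attempt, split overexpressing larvae between fixing first, live labeling and a no-primary control, all with Tween-20 and identical imaging settings. A striped driver such as en-GAL4 gives you neighboring control cells. Expect signal at epidermal cell borders and along some dendrite segments, overlapping Coracle. Compare it with the GFP in fillets fixed first, since antibodies can cluster proteins on living cells. Judge areas with little overlying muscle, and check that the GFP reaches the cell surface, because live labeling will miss protein retained in the ER.

If the epidermis stays blank, use an antibody against another region or an endogenous Basigin GFP trap with anti-GFP. Until the overexpressed protein stains, don't treat a blank epidermis as evidence that Basigin is absent.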